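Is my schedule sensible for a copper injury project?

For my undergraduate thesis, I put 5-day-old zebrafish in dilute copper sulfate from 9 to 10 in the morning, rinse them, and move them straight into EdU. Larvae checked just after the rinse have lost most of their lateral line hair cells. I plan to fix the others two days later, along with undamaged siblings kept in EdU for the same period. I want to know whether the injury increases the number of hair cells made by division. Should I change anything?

Your schedule is fine. Starting EdU at the rinse becomes risky when the damage goes on for a long time, such as a whole day in gentamicin. Precursors can probably get through S phase during such a treatment, so there you would supply the label together with the drug. Your fish leave the copper after one hour. With proliferation peaking around 12 to 21 hours after injury, they will be sitting in EdU that night when it matters.

Go ahead and fix at 48 hours, then stain for EdU, nuclei and a hair cell marker such as otoferlin. Image the same neuromasts in every animal and work through each stack, counting hair cells with labeled nuclei. Average those counts per larva before comparing groups. Expect some labeling in the undamaged siblings, because their neuromasts are still growing. The excess above that level answers your question.

Keep your counts from just after the rinse, too. Subtracting their mean from the final totals tells you how much regrowth occurred, independently of EdU.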